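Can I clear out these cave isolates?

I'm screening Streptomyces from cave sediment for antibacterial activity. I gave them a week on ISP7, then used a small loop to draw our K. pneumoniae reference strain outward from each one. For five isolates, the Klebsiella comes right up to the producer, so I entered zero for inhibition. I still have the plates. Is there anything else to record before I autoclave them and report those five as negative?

Look at the rest of each streak first. With this pairing on ISP7, growth can persist next to an active producer and disappear farther along, so your zeros don't settle it.

A loop also sheds fewer cells as it travels, which can fake that pattern. Repeat using a swab and a 0.5 McFarland suspension, spread evenly, and include ISP7 plates without Streptomyces. Against those controls, log the start and end of every weak or blank stretch. Hold on to isolates that cause either, and report negatives only where growth is normal throughout.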